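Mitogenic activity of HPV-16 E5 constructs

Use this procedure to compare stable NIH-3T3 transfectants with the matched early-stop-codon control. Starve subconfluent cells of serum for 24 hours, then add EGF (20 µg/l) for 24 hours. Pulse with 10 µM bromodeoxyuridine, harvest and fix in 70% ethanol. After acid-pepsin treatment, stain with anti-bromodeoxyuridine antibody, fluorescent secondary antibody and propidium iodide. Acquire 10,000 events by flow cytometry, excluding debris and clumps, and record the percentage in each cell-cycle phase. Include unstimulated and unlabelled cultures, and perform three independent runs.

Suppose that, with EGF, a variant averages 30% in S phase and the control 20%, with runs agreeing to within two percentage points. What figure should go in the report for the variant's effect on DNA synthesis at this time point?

The direct reading is that the variant raises the S-phase fraction by 10 percentage points. This would mislead if clumped cells or nonspecific staining were scored as replicating more often in one line. However, clumps are gated out, unlabelled cultures set the bromodeoxyuridine threshold, and both lines are processed identically. The gap is also about five times the variation between runs, so the reading holds. Report an increase of 10 percentage points (30% versus 20%, or 1.5-fold) in cells synthesising DNA after 24 hours of EGF, relative to the stop-codon control. Give the spread across the three runs, with the unstimulated values alongside.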